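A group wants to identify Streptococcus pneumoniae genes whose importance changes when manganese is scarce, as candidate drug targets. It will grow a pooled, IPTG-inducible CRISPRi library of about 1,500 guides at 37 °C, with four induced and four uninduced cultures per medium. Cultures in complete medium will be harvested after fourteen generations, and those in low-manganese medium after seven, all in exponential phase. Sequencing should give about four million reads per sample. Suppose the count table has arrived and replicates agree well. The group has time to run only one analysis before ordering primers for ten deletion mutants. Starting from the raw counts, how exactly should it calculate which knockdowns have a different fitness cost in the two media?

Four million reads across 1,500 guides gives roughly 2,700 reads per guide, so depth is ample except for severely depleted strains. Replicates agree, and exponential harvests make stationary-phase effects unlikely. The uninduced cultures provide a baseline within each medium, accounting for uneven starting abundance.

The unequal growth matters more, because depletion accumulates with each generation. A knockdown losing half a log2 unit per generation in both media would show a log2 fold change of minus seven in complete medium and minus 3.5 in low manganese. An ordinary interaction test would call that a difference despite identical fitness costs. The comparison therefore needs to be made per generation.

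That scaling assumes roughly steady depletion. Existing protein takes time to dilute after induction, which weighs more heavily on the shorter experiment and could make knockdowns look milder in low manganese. Conversely, a strain whose decline slows late, perhaps because escapers take over, would look worse per generation in the short screen. That could happen well above zero counts, and it would mimic exactly the hits you want. Good replication protects against neither bias.

So what should a manganese-independent guide show after seven generations, given its value after fourteen? Half is only an assumption, and these facts do not tell me how far off it is. With 1,500 guides, most presumably unaffected by manganese, we can estimate the answer separately for weak, moderate and severe knockdowns.

I would use DESeq2 on the raw counts to obtain induced-versus-uninduced log2 fold changes and standard errors within each medium. Fit a smooth, outlier-resistant curve predicting the low-manganese change from the complete-medium change. Each guide's score is its observed value minus that prediction, standardised for its uncertainty and the spread of similarly depleted guides. The curve already absorbs the unequal durations.

Take the ten distinct targets with the most negative significant scores after Benjamini–Hochberg adjustment. Set aside guides with almost no induced reads in either medium, and examine downstream genes before ordering. I am fairly confident in the comparison, and less so that every deletion will confirm it.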